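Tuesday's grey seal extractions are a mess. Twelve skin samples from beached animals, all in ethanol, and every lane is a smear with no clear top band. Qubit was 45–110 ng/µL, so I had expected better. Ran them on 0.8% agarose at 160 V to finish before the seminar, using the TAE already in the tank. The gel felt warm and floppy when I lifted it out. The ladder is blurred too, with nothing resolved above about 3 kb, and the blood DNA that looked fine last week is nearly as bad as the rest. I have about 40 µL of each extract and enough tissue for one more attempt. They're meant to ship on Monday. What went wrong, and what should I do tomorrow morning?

Your gel most likely overheated, from 160 V in tired TAE. The ladder and previously good blood DNA smeared too, so this run can't tell you whether the seal DNA is degraded. Don't re-extract yet.

Tomorrow, rinse the tank and use fresh 1x TAE for both the tank and a new 0.8% gel, checking the dilution because overly strong buffer also heats up. Load about 100 ng of each extract (1 to 2 µL, topped up with water and dye) beside fresh ladder and the blood DNA. Run at 4 to 5 V per cm between electrodes, usually 70 to 80 V, for 60 to 90 minutes.

Read the controls first. If they are sharp, ship any samples with most of their DNA above about 10 kb, as some tailing is normal for beached animals. If the controls still blur, borrow another tank, buffer stock and loading dye, or use a genomic TapeStation.

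Any sample that still smears low beside sharp controls really is degraded. Send the facility the image before spending your remaining tissue, since short-read libraries often tolerate this and re-extraction won't undo decay. You'll still have at least 1.7 µg of each, so Monday looks realistic.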